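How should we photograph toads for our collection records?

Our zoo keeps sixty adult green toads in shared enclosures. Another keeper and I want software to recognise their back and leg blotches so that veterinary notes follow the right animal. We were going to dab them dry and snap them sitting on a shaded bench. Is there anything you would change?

Photograph each toad briefly submerged in a plain tub of shallow, clean, amphibian-safe water while your colleague gently draws its hind legs back by the ankles. Keep it back upwards, without twisting or fully straightening the legs, and shoot from directly above without flash.

Bumpy skin casts shadows that confuse matching software even after drying and shading. Water suppresses those shadows and the gloss, while the hold consistently displays blotches that sitting hides. This comes from agile frogs, so first check that repeat pictures of known toads match correctly.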